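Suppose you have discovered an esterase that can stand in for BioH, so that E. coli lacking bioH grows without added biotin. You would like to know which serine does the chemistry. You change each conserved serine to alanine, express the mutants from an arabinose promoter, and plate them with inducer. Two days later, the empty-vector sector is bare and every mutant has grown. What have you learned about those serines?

You have learned very little so far. Ask how much work the enzyme had to do. A few hundred biotin molecules make a new cell, and you boosted expression about fiftyfold. Even an enzyme missing its nucleophile might manage that.

So take the arabinose away. Streak everything on biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, and let the leaky promoter supply the enzyme. Trust that plate if the wild type thrives and the vector fails. If the wild type needs help, give the least arabinose that works. If every mutant still grows, turn expression down with glucose and check the wild type again.

Keep a 0.02% arabinose plate beside it, and an avidin-free biotin plate for viability. Now, which mutant grows only with inducer? That is your prime suspect. We have few examples of this rescue, so with another enzyme the nucleophile mutant might fail either way. And since unstable proteins behave similarly, finish by comparing purified mutant and wild type from 3 to 100 nM.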